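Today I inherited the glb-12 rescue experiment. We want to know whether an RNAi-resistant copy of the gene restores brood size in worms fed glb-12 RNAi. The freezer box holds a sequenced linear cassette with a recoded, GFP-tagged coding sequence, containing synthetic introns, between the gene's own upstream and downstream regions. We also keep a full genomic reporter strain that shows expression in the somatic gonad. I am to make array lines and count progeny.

The recoded gene has none of its native introns, whereas the reporter that established the pattern has them all. That matters because the glb-12 flanks need those introns to drive somatic gonad expression. Synthetic introns help general expression but will not fill that role. If I inject the cassette with just a marker, I could see no rescue and blame a protein that was never made in the right cells.

I can return the introns without rebuilding anything. First I will amplify three short products from genomic DNA, one spanning intron 1, one spanning introns 2 and 3, and one spanning intron 4, and purify them.

My mix will contain each fragment at 2–6 ng/µL, the rescue cassette at 25 ng/µL and myo-2p::mCherry at 2.5 ng/µL. If I top up with carrier, the fragments count toward total DNA. Any mutant versions of this cassette must get the same fragments, or their failure to rescue will tell me nothing.

I will also make lines without the fragments. Before counting broods, I will image at least ten animals from several lines beside those controls and the genomic reporter. I am looking for GFP in the somatic gonad itself, since a red pharynx only tells me that the array is there. Arrays are mosaic, so I should expect differences between siblings.

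I want that check because the benefit has not been quantified, and the responsible intron is unknown. Presumably the pieces join into one array and bring an enhancer near the promoter. The approach has worked with linear PCR products, so I will keep my cassette linear. If we later move to a single-copy insertion, the introns will have to go inside the inserted construct.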